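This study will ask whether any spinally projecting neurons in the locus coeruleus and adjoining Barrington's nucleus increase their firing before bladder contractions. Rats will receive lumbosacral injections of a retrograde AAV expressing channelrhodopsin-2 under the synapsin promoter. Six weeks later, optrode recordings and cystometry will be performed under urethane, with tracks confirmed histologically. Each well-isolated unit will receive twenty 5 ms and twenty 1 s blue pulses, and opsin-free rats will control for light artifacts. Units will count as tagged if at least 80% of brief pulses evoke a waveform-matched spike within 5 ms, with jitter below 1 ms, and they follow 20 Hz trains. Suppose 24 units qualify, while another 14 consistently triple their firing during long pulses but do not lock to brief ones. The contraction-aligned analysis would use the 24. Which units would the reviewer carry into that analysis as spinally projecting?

The claim at stake is that at least some spinally projecting neurons fire more before contractions. Wrongly including a neuron could create that finding, whereas missing a true projection neuron mainly reduces the chance of detecting it. Confidence in each unit's identity therefore matters more than completeness.

For the 24, the main alternative to direct activation is synaptic drive from other opsin-expressing cells or their collaterals, since the synapsin promoter does not restrict expression to one neuronal type. A synaptic response can occasionally arrive within 5 ms, but it is unlikely also to combine high reliability, submillisecond jitter and following at 20 Hz. Waveform matching ties the evoked spikes to the recorded unit, and the opsin-free rats address electrical artifacts, heating and visual responses to the light. Collision testing would add certainty, but the small remaining doubt hardly warrants spinal stimulation that could disturb the reflex under study.

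The other 14 may well include projection neurons with weak expression or poor illumination, which need a long pulse to reach threshold. However, a full second also allows excitation to spread through local synapses and possibly through electrical coupling among locus coeruleus neurons, which passes slow depolarizations much better than brief ones. Consistent tripling of firing fits either account. If those units were pooled with the rest, a neighbor with no spinal axon could supply the very activity attributed to the descending pathway.

Does leaving them out distort the answer? Strict tagging, together with uneven retrograde uptake across cell types, may underrepresent some populations, including noradrenergic cells. That would matter for estimating the proportion of projection neurons that respond, or for interpreting a negative result as absence. It would not undermine a positive result in identified cells. Urethane preserves the voiding reflex, so there will be contractions against which to test them.

The reviewer would carry the 24 units forward as proposed and leave the 14 unclassified. Confidence in that selection is high, and the question requires no change to the criteria.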